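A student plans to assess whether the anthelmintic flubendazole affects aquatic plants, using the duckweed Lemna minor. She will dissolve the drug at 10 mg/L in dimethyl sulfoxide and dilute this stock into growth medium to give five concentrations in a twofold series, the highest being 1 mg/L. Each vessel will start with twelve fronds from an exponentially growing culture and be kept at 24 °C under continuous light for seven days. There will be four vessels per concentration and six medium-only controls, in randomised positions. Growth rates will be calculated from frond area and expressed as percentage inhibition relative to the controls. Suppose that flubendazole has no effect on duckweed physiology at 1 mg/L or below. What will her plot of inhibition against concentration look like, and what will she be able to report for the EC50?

Her plot will show inhibition rising with concentration, reaching essentially complete inhibition at the top, but she will be unable to report a valid EC50 for flubendazole. The curve will be caused by the solvent.

An inactive drug would ordinarily give a flat line near zero and an EC50 reported as greater than 1 mg/L. That requires the DMSO to be harmless at the amounts added. Here, making 1 mg/L from a 10 mg/L stock is only a tenfold dilution, so the highest treatment contains 10% DMSO by volume. The others contain 5%, 2.5%, 1.25% and 0.625%. Ten per cent is about 1.4 mol/L, enough for osmotic stress alone to stop duckweed growing, and a thousand times the usual solvent limit of 0.01%. The lowest treatment may be only slightly affected, but a week at several per cent will suppress growth severely.

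Because solvent and drug rise together, and the controls contain neither, the result will resemble a convincing dose response. Curve fitting will probably return an apparent EC50 within her tested range, but that number will describe DMSO toxicity.

She should prepare a far stronger stock, 10 g/L if it dissolves fully, keep DMSO at 0.01% in every treatment, and add a matching solvent control. Provided the drug stays dissolved in the medium, she should then obtain the flat line and be able to report an EC50 above 1 mg/L.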